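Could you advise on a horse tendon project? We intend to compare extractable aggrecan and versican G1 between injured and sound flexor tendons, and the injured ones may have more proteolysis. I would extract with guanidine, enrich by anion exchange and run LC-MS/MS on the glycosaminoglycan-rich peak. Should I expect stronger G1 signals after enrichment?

Reserve part of every dialysed extract for measuring G1, and don't count on enrichment to strengthen it. In aneurysmal human aorta, G1 signal from both proteins is lower in the high-salt peak than in the extract. Cleaved versican G1 is separated away there, and aggrecan probably behaves similarly. That evidence is limited and comes from another tissue, so in tendon the loss is a risk to check. It matters because extra cleavage after injury could pass for less protein.

Start with two or three tendons from each group, keeping the extract, flow-through, early peak and late peak. Deglycosylate them, load equal protein amounts and blot with a G1 antibody that recognises each horse protein. Look for small bands that stand out in the extract but fade in the late peak. In the mass spectrometry results, give domain values as well as totals, which can obscure a G1 deficit.

If G1 sits mostly in large species that the late peak enriches in both groups, use that peak. Otherwise, quantify it in the reserved extract.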